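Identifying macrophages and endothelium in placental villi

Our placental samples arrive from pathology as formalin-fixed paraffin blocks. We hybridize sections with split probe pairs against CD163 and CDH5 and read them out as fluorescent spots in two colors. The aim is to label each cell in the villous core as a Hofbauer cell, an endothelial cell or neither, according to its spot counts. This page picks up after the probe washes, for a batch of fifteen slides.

The key choice is to run HCR amplification overnight with only 6 nM of each hairpin. The usual 60 nM can add target-independent spots and inflate positive calls, probably through sticking or uninitiated polymerization.

1. Before the first batch, test 6, 20 and 60 nM on adjacent sections, giving each a no-probe control. Keep the lowest level at which known positive cells remain detectable. Although 6 nM has worked in placenta, its superiority rests on one lab's account. Add a section without hairpins to tell autofluorescence from stray amplification.
2. Calculate each stock volume as final concentration × final volume ÷ stock concentration. Here, 6 nM × 1,500 µL ÷ 3,000 nM gives 3 µL. A shared mix avoids pipetting 0.2 µL per slide.
3. Hold the four hairpins in separate tubes at 95 °C for 90 seconds, then at room temperature in darkness for 30 minutes, so that each folds before meeting its partner. Meanwhile, equilibrate sections in amplification buffer.
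4. Add the hairpins to 1,488 µL of that buffer. Apply 100 µL per slide and coverslip to limit drying.
5. Incubate in darkness at room temperature for 12 to 16 hours. Resist shortening this to reduce background, because true spots would dim too.
6. Remove free hairpins with washes of 5, 15, 15 and 5 minutes in 5× SSC containing 0.1% Tween 20. Stain nuclei, apply autofluorescence quencher and mount.
7. Acquire a channel with no dye and exclude cells that are bright in it, since red cells can mimic signal.
8. Expand nuclear outlines to capture cytoplasmic spots. Threshold each marker at the upper tail of its count distribution and review the images. Endothelial calls should line vessels and seldom overlap Hofbauer calls.
9. Report cell classes, because this condition is unvalidated for absolute molecule numbers. Where spots fuse, give integrated intensity.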